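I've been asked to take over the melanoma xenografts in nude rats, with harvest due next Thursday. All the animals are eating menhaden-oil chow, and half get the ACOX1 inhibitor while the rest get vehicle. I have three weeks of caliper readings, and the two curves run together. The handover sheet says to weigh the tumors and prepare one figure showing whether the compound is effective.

What would equal weights tell me? In carcinoma grafts, this pairing can remove cancer cells while fluid, necrosis and maybe stroma keep the lump just as big. That evidence is slim, and melanoma may differ, but I need to look inside before calling this negative. I'll record viable burden as the main endpoint now, ahead of harvest.

Pan-keratin would be the stain for a carcinoma. Melanoma generally lacks it, so I need a human-specific marker that leaves rat tissue unstained.

I'll weigh each tumor, halve it, drain it the same way every time and weigh it again. Then I want complete sections at three evenly spaced levels, with neighboring H&E. Above all, I must score entire scans, blind, accepting only marker-positive cells with intact nuclei outside necrosis. Picking attractive fields could erase the response.

Each rat's burden will be drained weight times viable cancer area over total tissue area. Necrosis and stroma stay in that denominator, while holes and tears come out. If composition proves similar between groups, I can trust the curves.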